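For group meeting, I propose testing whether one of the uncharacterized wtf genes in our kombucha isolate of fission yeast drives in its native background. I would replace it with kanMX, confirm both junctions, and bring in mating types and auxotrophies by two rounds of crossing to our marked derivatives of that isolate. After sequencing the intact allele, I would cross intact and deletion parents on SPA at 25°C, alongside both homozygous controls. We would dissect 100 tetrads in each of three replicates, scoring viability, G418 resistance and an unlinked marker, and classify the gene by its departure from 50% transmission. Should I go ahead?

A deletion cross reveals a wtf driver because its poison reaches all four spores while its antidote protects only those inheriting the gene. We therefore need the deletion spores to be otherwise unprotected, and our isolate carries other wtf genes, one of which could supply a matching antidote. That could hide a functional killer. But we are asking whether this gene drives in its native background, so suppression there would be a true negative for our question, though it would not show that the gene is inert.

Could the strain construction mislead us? It could if the antidotes in our final parents are no longer those of the isolate. Shared ancestry tells us how the strains began, but related genes can exchange sequence at meiosis, and we plan to read only the target.

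Whether that matters over so few crosses cannot be settled by argument. It has been observed experimentally that a paralog can pick up part of a driver during routine crossing and become an antidote to it. The evidence is thin and the frequency unknown, but such an allele pushes transmission toward 50% while the markers and controls look normal. We could then mistake something we created for a native negative.

Before dissecting, we should amplify the closest paralogs from unique flanks in both finished parents, starting with antidote-only copies, and sequence them completely. Aligning them with the original isolate and our gene will expose copied tracts or changed repeat counts. We should replace any suspect parent with a verified one, and then run the tetrads as planned.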